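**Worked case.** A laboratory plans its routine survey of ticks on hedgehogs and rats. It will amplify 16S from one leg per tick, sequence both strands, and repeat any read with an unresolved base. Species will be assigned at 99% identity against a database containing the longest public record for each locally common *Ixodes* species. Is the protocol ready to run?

Sequencing error might seem the threat at so strict a cutoff, but reading both strands and repeating doubtful calls deals with it.

The weakness is that each category has a lone representative, chosen for size, and uncommon categories have none. A lone representative has no peers to reveal that it is misnamed. If it really belongs to an omitted category, members of that category pass under its name at any threshold.

Choosing the longest record favours mitogenomes, and one labelled *I. ricinus*, JN248424.2, matches *I. acuminatus* at 100% across the 16S barcode. If it is selected, *I. acuminatus* from the rats will be counted as *I. ricinus*, while true *I. ricinus* may miss the cutoff.

The database therefore needs rebuilding first, because completeness does not guarantee identity. Include every species plausible for the hosts and region, with several independent sequences each, preferably from identified vouchers. Align the exact amplicon, build a bootstrapped maximum-likelihood tree, and remove records that stray from their species until they are verified. Calculate distances as differing sites divided by compared sites, and place the cutoff in the gap between within-species and between-species values. Finally, test known specimens left out of the database, and confirm survey assignments with morphology and COI.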